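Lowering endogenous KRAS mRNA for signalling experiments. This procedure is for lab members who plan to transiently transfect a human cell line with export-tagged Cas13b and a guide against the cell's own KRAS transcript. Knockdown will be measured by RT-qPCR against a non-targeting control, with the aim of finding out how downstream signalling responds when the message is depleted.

Cytosolic Cas13b depletes KRAS mRNA more effectively with U1-expressed guides than with conventional U6 guides, possibly because the latter linger in the nucleus.

1. Use about 400 bp of human U1 promoter, beginning transcription with adenosine, to obtain capped guides.
2. Substitute a 30-nucleotide spacer and direct repeat for the snRNA body, including stem-loop 4 and the Sm site, to avoid nuclear re-import.
3. Retain the native downstream region and 3′ box, which direct end formation.
4. Transfect with your existing export-tagged Cas13b, since only the guide needs changing.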